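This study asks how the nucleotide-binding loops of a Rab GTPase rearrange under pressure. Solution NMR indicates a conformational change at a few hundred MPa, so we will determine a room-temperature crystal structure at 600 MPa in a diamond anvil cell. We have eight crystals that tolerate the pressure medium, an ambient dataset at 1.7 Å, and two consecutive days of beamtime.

The main dataset will come from a crystal held overnight well below its transition. Steady compression can abolish diffraction, probably because mixed conformers disrupt the lattice before it can switch cooperatively. We will not rely on recovery at 600 MPa.

1. On the first day, we will compress an expendable crystal, recording resolution and cell volume until diffraction fails. NMR cannot supply this threshold, because packing shifts the equilibrium. If compression is smooth to the target, we will omit the hold.
2. A fresh crystal will spend 12–16 hours at about two-thirds of the threshold, where volume still falls linearly. Weakened diffraction there will not exclude it.
3. We will recheck the pressure, climb by 50 MPa every 5–10 minutes, and collect once pressure and cell dimensions are stable.
4. We will look for a break in volume against pressure, including an expansion, and compare coordinates and B-factors with an ambient structure in the same medium.

These settings are provisional, since the evidence is narrow and the climb rate untested. Failure will prompt a longer hold or different holding pressure with another crystal.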